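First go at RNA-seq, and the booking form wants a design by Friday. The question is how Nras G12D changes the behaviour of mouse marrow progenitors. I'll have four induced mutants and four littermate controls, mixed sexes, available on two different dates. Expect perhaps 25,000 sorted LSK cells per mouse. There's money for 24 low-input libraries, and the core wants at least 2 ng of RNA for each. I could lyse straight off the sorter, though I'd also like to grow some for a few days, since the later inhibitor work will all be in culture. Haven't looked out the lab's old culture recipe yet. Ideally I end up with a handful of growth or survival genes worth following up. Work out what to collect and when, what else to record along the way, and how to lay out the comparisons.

Book eight mice with three libraries each: fresh, cultured in full cytokines, and cultured in low cytokines, which may expose Nras effects. Process two mutants and two controls per date, matching sexes.

Sort 10,000 LSKs directly into lysis buffer, checking RNA yield beforehand on a spare mouse. Split the remainder for 72 hours in SFEM with SCF and TPO, at 50 or 10 ng/mL each. Extract everything together.

Record age, litter, recombination, sort profiles, cell counts and viability. Induce controls identically, and wait four weeks after any pIpC, which raises Sca-1.

In DESeq2, compare genotypes within each condition, adjusting for date and sex. Prioritise growth and survival genes that change both fresh and in culture, since those should carry into your inhibitor work.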